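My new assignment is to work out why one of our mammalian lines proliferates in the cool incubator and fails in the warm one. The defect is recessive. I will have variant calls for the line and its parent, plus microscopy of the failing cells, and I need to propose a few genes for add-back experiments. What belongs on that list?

My instinct is to hunt for a substitution that makes a protein unstable, but that would miss cells that lack a protein and only need it when hot. This is established for one gene, DIAPH3, in mouse FM3A cells, which is reason enough to leave room for it here.

So truncations stay with the missense calls, provided they are homozygous and the parent lacks them. Being dispensable at 37 °C disqualifies nothing. I will use the images to name the broad failing process, pick genes involved in it, and test wild-type cDNAs beside empty vector in both incubators.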